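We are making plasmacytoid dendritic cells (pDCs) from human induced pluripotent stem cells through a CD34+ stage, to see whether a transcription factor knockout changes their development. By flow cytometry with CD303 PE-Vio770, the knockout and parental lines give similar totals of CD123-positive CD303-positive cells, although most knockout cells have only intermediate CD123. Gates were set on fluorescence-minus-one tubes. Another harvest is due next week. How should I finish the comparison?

Verify the CD303 signal first, because your similar totals could conceal a loss of pDCs. CD123-intermediate cells can pick up the reagent nonspecifically, probably through CD64, even with a conventional Fc block or an Fc-engineered antibody. Your gating controls omit that reagent and cannot detect this.

Divide each line's harvest among six conditions: no block, your usual block, purified human IgG, TruStain FcX, IgG with FcX, and IgG with a monocyte blocker for tandem dye binding. The combinations matter most. Begin at 2.5 µL per blocker in a 50 µL volume, titrate the IgG, and allow 15 minutes at room temperature. Leave the blockers in during staining.

Gate live, lineage-negative, CD11c-negative cells and examine each CD123 population separately. Pick the condition that removes most intermediate signal while keeping CD123-high staining intact. Then compare the lines by CD123-high cells that remain CD303-positive.

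This advice rests on limited cord blood work, and your knockout could itself lower CD123. If intermediate staining survives, sort those cells and measure CLEC4C mRNA before classifying them.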